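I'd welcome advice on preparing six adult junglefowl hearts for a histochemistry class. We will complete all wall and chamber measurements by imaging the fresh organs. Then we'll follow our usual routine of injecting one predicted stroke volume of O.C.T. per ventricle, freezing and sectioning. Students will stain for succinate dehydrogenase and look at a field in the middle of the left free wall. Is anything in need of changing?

Your routine suits this job. A full stroke volume of O.C.T. should be expected to tear the right ventricular wall at freezing, which is why people use half when they need wall thickness or chamber outlines from frozen hearts. Your dimensions will already be recorded before any medium goes in, and the students need only left wall muscle, whose staining does not depend on an unbroken right wall.

Save the fresh images, fill and freeze as you normally do, and cut the class sections through the left free wall.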